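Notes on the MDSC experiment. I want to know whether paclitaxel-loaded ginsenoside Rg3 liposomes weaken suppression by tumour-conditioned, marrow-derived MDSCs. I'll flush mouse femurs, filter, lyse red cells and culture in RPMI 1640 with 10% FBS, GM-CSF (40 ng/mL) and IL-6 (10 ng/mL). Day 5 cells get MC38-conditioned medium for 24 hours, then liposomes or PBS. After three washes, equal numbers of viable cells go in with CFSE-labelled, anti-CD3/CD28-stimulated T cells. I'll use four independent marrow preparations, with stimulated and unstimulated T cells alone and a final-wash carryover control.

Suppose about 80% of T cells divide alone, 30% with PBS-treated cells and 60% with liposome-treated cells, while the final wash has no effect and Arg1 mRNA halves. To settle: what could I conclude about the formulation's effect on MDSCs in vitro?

CFSE dilution tells me only whether T cells divided, so I need to ask what else could lift division from 30% to 60%. If the liposomes did nothing to the myeloid cells, I would expect about 30% again. Paclitaxel carried over would block mitosis and push the figure down. The final wash checks for drug in the liquid, and although it misses drug released later from inside cells, that would hide a rescue and is unlikely to create one.

Could I be testing the wrong cells? GM-CSF does generate macrophages and dendritic cells from marrow, and some will be present. But GM-CSF with IL-6 is an established way to make MDSC-like cells, and my control population cuts division from 80% to 30%, showing the defining function directly. To mislead me, other cells would have to supply most of that suppression, which seems unlikely in this short culture. CD11b, Ly6G, Ly6C, F4/80 and CD11c staining would describe the mixture and show whether treatment shifts it.

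I also wonder whether treated cells could pass the viability count and then die in co-culture, leaving fewer suppressors. Substantial loss would be needed to remove more than half the suppression. Matching viable numbers deals with immediate killing, and lower normalised Arg1 expression fits a change in the surviving population. Delayed death or loss of one subset could contribute, but that bears mainly on how suppression weakens.

I would conclude that the formulation reduces the suppressive activity of tumour-conditioned, marrow-derived MDSCs in vitro, per viable cell plated. Relative to T cells alone, suppression falls from about 63% to 25%, so it is partly relieved, alongside a halving of Arg1 mRNA. The comparison with PBS supports that claim for the whole formulation, without establishing that arginase is the cause or which ingredient is responsible.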